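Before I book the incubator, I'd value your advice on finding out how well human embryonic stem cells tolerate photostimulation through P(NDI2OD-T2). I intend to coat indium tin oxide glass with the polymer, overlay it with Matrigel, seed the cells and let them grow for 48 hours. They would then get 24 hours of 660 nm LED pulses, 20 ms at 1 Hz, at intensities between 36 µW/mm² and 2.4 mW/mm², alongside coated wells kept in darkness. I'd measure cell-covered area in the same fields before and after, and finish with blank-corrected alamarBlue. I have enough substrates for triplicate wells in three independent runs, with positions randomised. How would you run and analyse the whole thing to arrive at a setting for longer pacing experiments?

The polymer absorbs 660 nm light strongly, while cells absorb very little. Could light alone hurt them? At 2% duty, your maximum averages about 5 mW/cm², so that's unlikely, and any damage would count against that setting anyway.

I'd run it as planned, using about four log-spaced intensities and shielding between wells. Calculate each well's after-to-before area ratio, then normalise that and blank-corrected alamarBlue to the same run's dark wells. Average the triplicates and analyse with run as a block, giving n = 3. Choose the highest intensity whose confidence intervals exclude a preset loss, say 20%, on both measures, and pace at or below it, tracking growth as exposure lengthens.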